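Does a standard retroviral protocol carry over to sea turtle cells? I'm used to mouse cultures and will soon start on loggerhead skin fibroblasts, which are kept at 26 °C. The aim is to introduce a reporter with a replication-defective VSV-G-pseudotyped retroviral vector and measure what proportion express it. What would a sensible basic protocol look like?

The usual practice is to infect cells at whatever temperature they grow at, and with loggerhead fibroblasts that throws away much of your efficiency. Delivery at 26 °C is weak enough to make a sound vector seem ineffective. Mouse cultures never force you to think about this, since they are at 37 °C anyway.

Treat the infection as a step with its own temperature. Seed subconfluent cells, add the vector using biosafety level 2 practices, and **incubate at 37 °C for 12–20 hours**. You can expect expression in approximately a third of the population. Carry along some uninfected wells, and leave an equivalent set at 26 °C, so you can tell how well the cells rebound from the heat.

If you later move to another cool-grown reptile, run its normal temperature against 30 °C and 37 °C before committing, because its tolerance may differ. For loggerhead fibroblasts, go straight to the warm infection, swap in fresh medium the next day, and culture at 26 °C from then on.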